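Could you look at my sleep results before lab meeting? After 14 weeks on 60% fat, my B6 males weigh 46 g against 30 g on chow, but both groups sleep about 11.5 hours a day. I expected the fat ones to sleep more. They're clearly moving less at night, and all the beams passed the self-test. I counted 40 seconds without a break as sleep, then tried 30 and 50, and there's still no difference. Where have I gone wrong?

My first suspect is that the beams aren't measuring sleep equally in 46 g and 30 g mice. The 40-second rule was validated in lean animals and can erase the extra sleep that EEG shows in obese ones. So can 30 and 50 seconds, so their agreement is no reassurance. The reason is uncertain, but a fat mouse fills more of the beam plane, so small shifts during sleep may reset the timer, while a lean mouse grooming below or between beams can be scored as asleep. The self-test only checks the electronics.

The daily total could also be hiding an effect. Extra sleep on high fat tends to fall in the dark phase, and may amount to only an hour or two. Finally, the result could be real, because mice can walk less while staying awake just as long.

Before lab meeting, plot activity counts hourly, split them into light and dark, and calculate the confidence interval for the group difference. If you have raw data, rescore using only ambulatory breaks, ignoring repeats on the same beam. If the fat mice gain much more scored sleep than controls, stationary movements are masking a difference in rest, although those could include grooming and eating.

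To look for scoring errors, film three or four mice per group from the side under infrared, for two hours in each phase, synchronized to the beams. Look for breaks while a mouse is curled up asleep, and for scored sleep while it is visibly awake. If the errors differ by group, adjust beam height, standardize bedding depth and check again.

To find out whether sleep differs, use EEG/EMG in about eight per group to start. Provide nesting material and track weight, since tethers in sparsely bedded cages can stall weight gain. Piezo cages are a nonsurgical alternative, but like rescored beams, they need checking against simultaneous EEG in both groups and phases.

For the meeting, I'd say, "High-fat mice move less at night. Beam scoring can miss extra sleep in obese mice, so we need EEG to tell whether their sleep differs."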